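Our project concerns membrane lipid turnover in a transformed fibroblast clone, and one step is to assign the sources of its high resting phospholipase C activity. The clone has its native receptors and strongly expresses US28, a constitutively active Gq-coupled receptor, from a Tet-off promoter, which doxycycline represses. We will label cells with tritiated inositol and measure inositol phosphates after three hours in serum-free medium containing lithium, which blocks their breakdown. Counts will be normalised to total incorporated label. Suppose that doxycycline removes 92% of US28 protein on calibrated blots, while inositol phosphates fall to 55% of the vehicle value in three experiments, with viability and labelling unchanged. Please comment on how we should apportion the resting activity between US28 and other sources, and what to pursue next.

The tempting calculation is that removing 92% of US28 removes 45% of the signal, so US28 supplies about 49% and something else supplies 51%. That requires signal to be proportional to receptor, which needs checking along the route from protein to counts.

After doxycycline, the cells retain 8% of a strongly expressed, constitutively active receptor, which could still be a substantial amount. Those molecules draw on limited pools of Gq and phospholipase C. If the original level saturated either pool, much of the receptor you removed was spare. The enzyme then consumes labelled lipid for three hours while lithium prevents inositol recycling, so the more active vehicle cells may also run short of substrate. Both effects would shrink the difference, and normalising to total label corrects neither.

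Would the saturation need to be extreme? With a simple hyperbolic response that is half-maximal at about 8% of the original expression, the remaining receptor gives roughly 55% of the original signal. Your whole result could therefore arise with no second source at all. It fits an even split equally well, and further repeats at the same two expression levels cannot separate these readings.

Other explanations are weaker. Unchanged viability and labelling argue against sick or poorly labelled cells, and calibration makes a large blotting error unlikely. Serum-free medium removes serum agonists, although native receptors could still respond to something the cells secrete. That makes another source possible without showing that one exists.

I would report that US28 supports roughly half or more of the resting activity, possibly nearly all, and leave the remainder unassigned. I am confident that the data cannot fix the split, and I suspect that residual US28 explains much of what is left. Next, measure inositol phosphates against US28 protein across a doxycycline titration, using a shorter lithium incubation within the linear range, and anchor the curve with a US28 knockout of this clone. Pursue native receptors only if substantial activity survives at that true zero.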